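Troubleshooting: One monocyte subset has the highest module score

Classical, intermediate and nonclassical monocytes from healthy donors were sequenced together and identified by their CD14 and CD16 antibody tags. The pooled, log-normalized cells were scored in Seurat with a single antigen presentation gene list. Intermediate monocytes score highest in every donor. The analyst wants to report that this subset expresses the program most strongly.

These values arise when `AddModuleScore` averages the listed genes in each cell and subtracts the average of control genes drawn from the same expression bins. The highest bin is very broad, so abundant genes can receive poorly matched controls, which shifts the score up or down.

That shift causes trouble when several lists compete to name a cell. Each has its own offset, and one may win across all the related subsets. Such labeling calls for closely expression-matched controls, as in Adjusted Neighborhood Scoring.

Here, antibody tags supplied the labels, and there is only one list. Every cell was scored against the same controls, so the shared offset cancels when subsets are compared.

Keep the Seurat scores. Average them by subset within each donor, and compare the subsets using donors as paired replicates. Plot the individual genes to see how widely the pattern holds across the list. Report that intermediate monocytes express the program more strongly than the other two subsets, without treating zero as an on/off threshold.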